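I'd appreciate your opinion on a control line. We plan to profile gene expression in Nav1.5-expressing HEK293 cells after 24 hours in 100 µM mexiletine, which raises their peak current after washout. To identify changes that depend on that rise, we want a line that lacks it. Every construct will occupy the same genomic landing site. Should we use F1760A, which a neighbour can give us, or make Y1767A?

Differences in insertion site are the usual worry with stable lines, but your shared landing site removes that one.

I would look harder at relying on a mutation known for stopping one action of a compound to stop another. A compound that works over many hours can meet its target in shapes that contribute little to a brief assay. The contacts holding it may differ, so a protein can resist the immediate action and retain the delayed one.

F1760A is famous for weakening acute block, but you need to remove enhancement, and that persists in this mutant. Both your lines would gain current. Any transcripts that follow the gain would change in both, and you would misclassify them as independent of it.

Make Y1767A, in which mexiletine produces essentially no increase. The drug probably contacts this tyrosine in a conformation adopted during trafficking, without needing F1760, although that picture comes from docking and has no direct binding measurements behind it.

Before sequencing, split wild-type and Y1767A cultures between drug and vehicle for 24 hours. Wash out and record near −140 mV in about 15 mM external sodium, confirming full availability. Proceed if the treated-to-vehicle current density ratio is above one for wild type and near one for the mutant. Keep vehicle samples of both lines for sequencing, since the mutation could itself alter folding or gating, and select candidate transcripts by the line-by-treatment interaction.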